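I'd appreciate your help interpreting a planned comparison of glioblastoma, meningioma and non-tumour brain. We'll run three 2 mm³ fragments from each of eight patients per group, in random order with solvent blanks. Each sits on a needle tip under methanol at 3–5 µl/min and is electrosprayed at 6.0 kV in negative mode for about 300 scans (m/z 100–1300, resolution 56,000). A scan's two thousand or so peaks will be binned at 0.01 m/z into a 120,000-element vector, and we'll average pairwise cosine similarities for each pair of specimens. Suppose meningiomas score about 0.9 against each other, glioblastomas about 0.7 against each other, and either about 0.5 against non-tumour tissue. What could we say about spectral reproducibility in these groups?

If these scores gave a wrong picture despite clean blanks and random run order, the fault would probably lie in the data processing, which neither control examines. One candidate is the cosine measure. It does not subtract mean intensity, so two non-negative spectra can look alike simply because both sit above zero.

The size of that effect depends on how full the vectors are. About 2,000 of 120,000 bins are occupied, so the mean can account for at most about one sixtieth of a vector's squared length, and less when peak heights are unequal. At that limit, switching to Pearson's correlation would turn 0.9, 0.7 and 0.5 into roughly 0.898, 0.695 and 0.492. Closing gaps of 0.2 would require a dense baseline, which these peak lists do not have.

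A second candidate is binning, since mass drift can move a peak across a bin edge and lower the similarity. A drift of a few parts per million at m/z 800 is roughly 0.002, or a fifth of a bin, so some peaks will cross. However, random order spreads drift across the groups, and the 0.9 among meningiomas suggests that binning and spray fluctuations together cost little. Neither is likely to produce a deficit confined to glioblastoma.

The scores would therefore support the direct reading: meningioma spectra are highly reproducible between specimens, glioblastoma spectra are more variable, and each tumour type resembles itself more than it resembles non-tumour brain. This applies chiefly to the abundant negative ions, largely lipids, that dominate the score. The lower glioblastoma value fits its variable necrosis, cellularity and infiltration, and need not imply poorer measurement. Comparing scans within a fragment, fragments within a patient and then different patients would locate that variation using the data already planned.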